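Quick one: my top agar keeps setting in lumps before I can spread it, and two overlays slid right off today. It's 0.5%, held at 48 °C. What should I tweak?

Most likely the agar is chilling on cold, damp plates, which would explain both the lumps and the sliding. Your 0.5% and 48 °C are normally fine, so I'd work through these in order.

1. Warm and dry the plates. Give them 20 to 30 minutes with lids ajar in a hood, until there is no visible moisture, then warm them to 30 to 37 °C.
2. Melt the agar completely. Boil it with the cap loose until swirling shows no clear specks, because holding at 48 °C won't dissolve them or remelt anything that has set.
3. Check the bath with a thermometer, and keep the water above the agar level. If tubes still thicken, go up to 50 to 52 °C, which most hosts tolerate briefly.
4. Pour one tube at a time. Add 100 to 200 µL of room-temperature cells to 3 to 4 mL of agar, mix briefly, pour immediately and tilt to spread.
5. Leave the plates level for 20 to 30 minutes before inverting them, since soft agar looks set before it has firmed up.

To find the culprit quickly, pour one blank overlay onto a warm, dry plate. Lumps already in the tube point to the melting or the bath. If it sets smoothly but still slides, use 0.7% agar or incubate lid up.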